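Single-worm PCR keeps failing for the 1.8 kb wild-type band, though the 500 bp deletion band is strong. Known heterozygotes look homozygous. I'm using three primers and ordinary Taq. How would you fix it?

Split it into two reactions and give the wild-type allele a short product of its own. The 500 bp fragment is almost certainly outcompeting the 1.8 kb one, which is already a stretch for Taq in crude lysate.

Keep the flanking pair for the deletion. For wild type, pair one flanking primer with a primer inside the deleted region, aiming for 300 to 400 bp. Your third primer may already do this. If it should be giving a short band and isn't, check its position and orientation, or replace it.

Lyse each worm in about 10 µl and use 1 to 2 µl per reaction, so that both tests come from the same animal. Start with 35 cycles, annealing around 58°C and a 45 second extension. Once both work, you can recombine them, using less of the deletion-specific flanking primer if that band still dominates.

If you need the 1.8 kb product, extend for at least two minutes or use a more processive polymerase. Try N2 alone first: a band there confirms competition, while no band points to the primers, extension time or lysis. Freezing at minus 80°C before proteinase K digestion helps with lysis.

Include N2, a known heterozygote and a no-template control each time, and retest anything you've already called homozygous.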